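Can a label decide a result? Some bacterial proteins are delivered efficiently into host cells only when their reporter enzyme sits at one particular end, possibly because it otherwise masks a signal. Related proteins can prefer opposite ends.

In yeast, internal proteins carrying the blue tag mTagBFP2 can show a false ring at the cell surface, for unknown reasons. Both cases invite us to credit a protein with behavior that depends on its labeling.

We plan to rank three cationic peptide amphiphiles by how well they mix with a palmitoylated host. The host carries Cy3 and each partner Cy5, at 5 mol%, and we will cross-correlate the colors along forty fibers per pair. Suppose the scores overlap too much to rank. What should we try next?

Each molecule appears in just one labeled form, and attachments can alter contacts unequally. Here the dyes are the tags and mixing is the behavior at risk. Extra fibers could merely sharpen a wrong order.

Exchanging Cy3 and Cy5 can change both the mean and distribution of correlations, even at 5 mol% far from the β-sheet segment. Unlike successful delivery, one good score settles nothing.

1. Make eight conjugates and image each pair in both assignments.
2. Abandon the imaging rank if swapping reorders pairs or shifts means about as much as pairs differ.
3. Rank unlabeled mixtures qualitatively, where departures from additive circular dichroism agree with converging hydrogen/deuterium exchange kinetics of the two monomers.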